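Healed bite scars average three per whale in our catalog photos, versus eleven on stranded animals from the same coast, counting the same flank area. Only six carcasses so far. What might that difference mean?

Most likely your photos are missing faint scars that are obvious up close.

- Healed bites can repigment or vanish in glare. Photograph the next fresh carcass at boat-like distances and angles, then compare a blind photo count with the hands-on count.
- Catalogs favor broadside shots, but sunken scars may show better obliquely, probably through shading. Check by counting the same flank patch in sharp angled frames, including rejects.
- Stranded animals may be older or have ranged differently, so compare whales of similar length and sex.
- One or two heavily scarred carcasses could skew a mean of six, so check the individual counts.

For a quick test now, recount only your closest, best-lit photos. If the average climbs toward eleven, visibility explains much of the gap. Meanwhile, treat catalog counts as minimums, and don't infer that bites contribute to stranding.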